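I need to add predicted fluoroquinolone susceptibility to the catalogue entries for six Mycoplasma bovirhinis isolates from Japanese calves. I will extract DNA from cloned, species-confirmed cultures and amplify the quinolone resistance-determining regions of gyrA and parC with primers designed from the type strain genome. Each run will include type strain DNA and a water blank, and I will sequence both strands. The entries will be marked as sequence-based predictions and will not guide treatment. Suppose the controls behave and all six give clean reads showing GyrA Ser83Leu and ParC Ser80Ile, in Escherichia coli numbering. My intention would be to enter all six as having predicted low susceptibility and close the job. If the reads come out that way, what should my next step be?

GyrA position 83 and ParC position 80 help fluoroquinolones bind to gyrase and topoisomerase IV. Replacing serine with leucine or isoleucine removes a hydroxyl group that anchors the drug through a bridge of water and magnesium. With only one enzyme altered, the other could remain a sensitive target, but here both would be changed. That mechanism is conserved widely among bacteria, including mycoplasmas, so the prediction has a firm basis.

Could six identical results be an artefact? A clean water blank argues against contaminated reagents, and a type strain that returns its own sequence argues against mutant DNA spreading through the run. The cultures are cloned and identified, and clean reads on both strands make mixtures or miscalled bases unlikely. The type strain also anchors the alignment and shows that I am not mistaking the normal residues of this species for substitutions. Identical changes are unsurprising, since drug selection repeatedly favours these sites. The isolates might be related, which would matter for estimating prevalence but does not affect their individual entries.

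I can see little that would make such isolates susceptible after all. Altered topoisomerases can carry a growth cost, but slower growth would not restore drug binding, and it is unlikely to cancel the protection of two altered targets. Changes in efflux or in regions I have not sequenced could shift the inhibitory concentration, so I cannot give a number or promise the same effect for every fluoroquinolone. My entries claim neither.

Measuring inhibitory concentrations would supply those numbers, at the cost of further culture work with a fastidious organism. For entries explicitly marked as predictions and not used for treatment, it would be very unlikely to change what I write. I am confident about the direction of the effect, though less so about its size.

I would enter all six as having predicted low fluoroquinolone susceptibility, with the two substitutions and the numbering convention as the stated basis, and close the job.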